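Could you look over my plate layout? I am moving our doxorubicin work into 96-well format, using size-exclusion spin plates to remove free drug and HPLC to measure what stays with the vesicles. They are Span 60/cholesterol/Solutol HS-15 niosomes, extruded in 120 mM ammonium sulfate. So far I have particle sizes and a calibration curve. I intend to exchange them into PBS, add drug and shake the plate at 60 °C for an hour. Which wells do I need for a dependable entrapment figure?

Change the incubation before filling any wells. Heat helps rigid liposomes take up drug, but your membranes admit it at ambient temperature, and heating seems to dissipate the gradient that traps it. PBS is also costly. Expect about twice the entrapment in alkaline Tris, probably because more doxorubicin is uncharged and can enter.

Exchange into 0.1 M Tris, pH 9.0, immediately beforehand. Give each well 180 µL of vesicles and 20 µL of 1 mg/mL doxorubicin in saline. Cover the plate with foil and leave it on the bench. Separate replicate wells at 15, 30 and 60 minutes, dissolve the vesicles, and divide their drug content by that of unseparated suspension, correcting for dilution and vesicle recovery.

Reserve wells for niosomes hydrated in Tris, which reveal the considerable uptake that occurs without a gradient. Add vesicle-free wells to check for precipitation, and compare starting and final totals for degradation.

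These conditions have little replication behind them, so run both buffers once on a heated plate and an unheated one.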